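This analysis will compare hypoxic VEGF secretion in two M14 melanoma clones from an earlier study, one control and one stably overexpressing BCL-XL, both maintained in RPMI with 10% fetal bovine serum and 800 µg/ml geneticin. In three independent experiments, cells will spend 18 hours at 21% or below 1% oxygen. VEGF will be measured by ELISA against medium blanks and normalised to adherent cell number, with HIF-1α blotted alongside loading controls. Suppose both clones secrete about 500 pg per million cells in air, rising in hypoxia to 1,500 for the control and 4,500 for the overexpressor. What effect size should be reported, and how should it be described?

Your clones share the same medium, serum and geneticin, and the blanks cover any ELISA signal from the medium. Geneticin can stress even resistant cells, but both are under the same selection and secrete equally in air, so it is an unlikely source of a threefold gap.

Counting only adherent cells deserves a thought, because BCL-XL could improve survival in hypoxia. However, control cells that secreted VEGF and then detached would inflate the control's per-cell value and shrink your difference. To create the gap through counting, you would have to lose about two-thirds of the overexpressing cells selectively, which is implausible over 18 hours and would be obvious.

Cloning and prolonged culture could also have selected differences unrelated to BCL-XL. Matching baselines argue against a general change in secretion, so this would need to be a threefold change specific to hypoxia. That is possible with one clone per group and limits how firmly you assign the cause, but it leaves the measured comparison intact.

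I would report threefold higher hypoxic VEGF secretion in the BCL-XL-overexpressing clone, 4,500 versus 1,500 pg per million cells over 18 hours, with no difference in air. Equivalently, hypoxia induces secretion ninefold versus threefold, a ratio of three, for which you can give a confidence interval from the three experiments on the log scale. Describe it as an enhanced hypoxic VEGF response in this clone, consistent with an effect of BCL-XL. Higher HIF-1α would support that reading, and knockdown or a second clone would secure the attribution.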